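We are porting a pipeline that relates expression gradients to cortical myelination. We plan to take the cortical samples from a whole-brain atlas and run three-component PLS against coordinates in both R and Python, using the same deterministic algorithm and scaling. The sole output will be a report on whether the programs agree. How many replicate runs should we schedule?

**Best answer:** Training on one uniform portion of a larger system can obscure trends that span it. That matters when explaining myelination, where PLS is better fitted on the whole brain and restricted to cortex at projection, probably because contrasts between structures help locate the axes.

Your gradients may well suffer in that way, but you are reporting only agreement between programs. Both receive the same matrix, and correct implementations must agree however little biology it captures.

Keep the cortical input and schedule one run in each language, since repeating a deterministic calculation adds nothing. Match the sample and gene order, align each component's arbitrary sign, and compare weights and scores within a preset numerical tolerance.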